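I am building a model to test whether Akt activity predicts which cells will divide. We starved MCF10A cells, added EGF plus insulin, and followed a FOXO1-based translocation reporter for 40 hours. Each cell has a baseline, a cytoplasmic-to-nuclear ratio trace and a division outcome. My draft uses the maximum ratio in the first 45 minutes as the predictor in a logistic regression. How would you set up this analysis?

The initial maximum is a customary predictor, but here it includes Akt-independent export, so your coefficient would not isolate Akt. The reporter becomes specific only after about an hour. Use each cell's later median instead, for example over 8.5-40 hours, which also avoids early saturation. Cut traces about 75 minutes before the mitotic drop. Before fitting, validate that window with MK2206 and ipatasertib separately. Pretreated cells should rise transiently, then remain near or below unstimulated levels. Even with this predictor, expect considerable overlap between dividing and non-dividing cells.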